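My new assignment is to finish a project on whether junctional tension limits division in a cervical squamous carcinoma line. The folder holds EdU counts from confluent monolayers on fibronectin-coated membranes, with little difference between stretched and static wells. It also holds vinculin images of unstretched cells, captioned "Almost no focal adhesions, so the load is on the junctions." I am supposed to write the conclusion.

Those vinculin images were taken at rest, so they cannot tell me what matrix adhesions signal during a pull. Stretch may still switch on focal adhesion kinase (FAK), driving proliferation up while the junctions drive it down. I cannot conclude anything from the flat counts yet.

First I will stain for FAK phospho-Tyr925 at the basal surface, with and without stretch, and find a PF-573228 dose that prevents any increase, beginning at 10 µM. The decisive runs will have the drug in both static and stretched wells, from two hours beforehand through eight hours at 20% strain. EdU goes in for the final two.

Alongside vehicle and drug alone, I need control and α-catenin knockdowns, both on drug, since otherwise there may be no decrease to lose. For each, I will take log(stretched/static EdU fraction) over at least four independent runs. A decrease uncovered by the drug and removed by α-catenin depletion would implicate junctions.

Support for this explanation is limited and labs disagree, so I will test a second FAK block before writing.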